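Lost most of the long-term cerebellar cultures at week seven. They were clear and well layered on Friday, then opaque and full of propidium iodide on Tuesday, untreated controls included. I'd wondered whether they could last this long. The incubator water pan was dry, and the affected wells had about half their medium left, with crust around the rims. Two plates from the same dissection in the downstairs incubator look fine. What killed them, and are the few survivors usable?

Evaporation almost certainly killed them. With the pan dry, losing half the volume would roughly double the osmolality, and interface slices also dry from above. The crust is dried medium, and the healthy plates downstairs argue strongly against age or a bad dissection. Good mouse cerebellar cultures can last five to six months, so seven weeks is well within reach.

To confirm, measure leftover medium against fresh medium and a downstairs well. Check for microbes under phase contrast, and verify temperature and CO2 independently, since overheating or a leaking door could have emptied the pan.

I wouldn't use the survivors for experimental data. Hyperosmotic stress can leave lasting changes in neurons and glia, and you would be selecting the hardiest slices. They are fine for antibody tests or practice. If they're irreplaceable, return them to normal medium through partial changes over several hours, repeat propidium iodide after a week, and check calbindin at the end, since a negative dye result misses cells already lost. Analyze them separately.

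Carry on with the downstairs plates once their volumes and viability check out, provided they include the controls you need, and set up a replacement dissection now.

Clean the pan, refill it with sterile water, and check the door seal. Put a named person on topping it up twice weekly, including Fridays. Sterile water in spare wells or between wells gives extra protection, as does keeping long cultures away from the door.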